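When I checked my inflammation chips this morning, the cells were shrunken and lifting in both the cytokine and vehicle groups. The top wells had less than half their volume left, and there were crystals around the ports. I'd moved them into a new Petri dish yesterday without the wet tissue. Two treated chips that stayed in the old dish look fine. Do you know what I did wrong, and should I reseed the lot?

The chips dried out without the wet tissue. Evaporation more than doubled the salt concentration, which explains the crystals and the shrunken cells in both groups.

Yes, reseed everything from the new dish. Even if those cells recover, osmotic stress alters both barrier function and inflammatory signalling. Use fresh chips if you can, as dried medium can block the channels. Keep the two healthy ones for a staining pilot, since they no longer have matched vehicle controls.

Next time, add a tissue soaked in sterile water, clear of the ports, plus a small cap of water as a backup. Keep the lid on, check volumes daily and make sure the incubator pan is full. Put both treatment groups in every dish, so that one mishap still leaves you a comparison.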